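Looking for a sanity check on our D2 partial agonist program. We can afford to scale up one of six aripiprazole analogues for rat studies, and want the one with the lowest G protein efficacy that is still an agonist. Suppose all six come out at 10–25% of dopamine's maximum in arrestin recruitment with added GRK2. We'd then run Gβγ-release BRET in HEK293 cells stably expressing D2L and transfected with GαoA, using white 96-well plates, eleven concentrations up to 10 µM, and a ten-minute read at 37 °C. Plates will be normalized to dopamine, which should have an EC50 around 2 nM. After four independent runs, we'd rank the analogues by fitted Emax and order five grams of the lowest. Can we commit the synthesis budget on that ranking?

Your ranking needs differences in efficacy to show up as differences in Emax. Slow binding could interfere at ten minutes, but near-saturating concentrations at 37 °C should equilibrate quickly enough. Loss of these lipophilic compounds to plastic should likewise shift potency more than the plateau. Neither would stop me.

Amplification is harder to dismiss. Emax tracks efficacy when there is little receptor reserve, and you have overexpressed D2L with added GαoA, to which it couples very efficiently. Dopamine's expected EC50 of 2 nM is far below its typical low-affinity binding constant of hundreds of nanomolar or more. That suggests a small fraction of receptors can produce the full signal, so even weak partial agonists could approach dopamine's maximum, although some labs see this with GαoA and others do not.

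Would 10 to 25% in arrestin recruitment protect you? Recruitment is much closer to stoichiometric, even with GRK2, so those values are compatible with nearly full responses in an amplified assay. Nor can they replace the G protein ranking, since the analogues may differ in bias. Normalizing to dopamine does not remove a ceiling, and four runs cannot recover much from differences compressed into the noise. The real risk is that all six bunch near the top and you order five grams of whichever fitted lowest by chance.

I would not commit on the assay as designed. I am fairly confident that it has substantial reserve, though how badly that compresses your six is unmeasured. First reduce functional receptor number, for example by titrating phenoxybenzamine and washing it out, until dopamine's maximum begins to fall and aripiprazole is clearly partial. Then rank the six alongside untreated cells, and scale up the one that is reproducibly lowest after depletion while still showing clear agonism in the untreated cells.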